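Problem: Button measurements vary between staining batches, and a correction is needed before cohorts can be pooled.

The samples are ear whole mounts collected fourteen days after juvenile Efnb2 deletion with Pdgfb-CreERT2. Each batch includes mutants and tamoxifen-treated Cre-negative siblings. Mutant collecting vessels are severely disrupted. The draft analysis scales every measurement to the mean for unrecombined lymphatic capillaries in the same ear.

Scale to capillaries from the Cre-negative siblings in each batch. For button length or spacing, divide each mouse's capillary mean by the average of those control mice, then pool the ratios.

The within-ear reference is unsafe because capillaries depend on the collectors they empty into. When collectors break down, genetically intact capillaries can develop disordered buttons by fourteen days, with no additional insult. Dividing by their values could erase a real phenotype. The size of this effect has not been established, so report those capillaries as an outcome.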